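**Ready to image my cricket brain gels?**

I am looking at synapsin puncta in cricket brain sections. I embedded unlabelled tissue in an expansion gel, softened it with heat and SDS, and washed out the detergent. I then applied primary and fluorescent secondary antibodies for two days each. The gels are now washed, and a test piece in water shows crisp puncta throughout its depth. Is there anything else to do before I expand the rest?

**Best answer:** You can go ahead and expand them. A further antibody round is useful when tissue is labelled first and then loses fluorescence during gelation and proteinase K digestion, leaving too little to withstand dilution by swelling. Your antibodies went on after polymerization and softening, so they never faced those losses, and your test piece shows that the signal is adequate. Change the water until the gels stop growing, image as usual, and divide your distances by the expansion factor measured for each specimen.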